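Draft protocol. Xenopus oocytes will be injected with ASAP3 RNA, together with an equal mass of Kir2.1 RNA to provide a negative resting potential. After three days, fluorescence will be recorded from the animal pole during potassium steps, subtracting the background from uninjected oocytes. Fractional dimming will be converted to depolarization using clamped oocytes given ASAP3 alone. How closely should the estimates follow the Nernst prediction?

Comments. Yolk autofluorescence is the obvious objection, but recording from the pigmented pole with background subtraction addresses it. Less obviously, the samples contain a membrane protein that the standards lack. A component added to set the conditions may also act on the detector, and then the standards no longer describe the samples.

In HEK293T cells, Kir2.1 roughly halves the ASAP3 response and shifts its midpoint positive, even under clamp. Suppression needs no conduction, and probably reflects contact with the voltage-sensing domain. In oocytes this is only a suspicion. If it carries over, the depolarizations will probably look too small, and might be blamed on a leak. Test the pairing before trusting the conversion:

1. Clamp oocytes with and without Kir2.1 from −120 to +80 mV, normalizing fluorescence to −120 mV.
2. Compare midpoints and ΔF = F(−120) − F(+80). Calculate loss as 1 − ΔF(with channel)/ΔF(alone).
3. Include nonconducting Kir2.1-V302M. Interference should persist with it, whereas clamp error should disappear.
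4. If interference appears, try chicken Kir2.2, titrate its RNA against measured resting potential, and accept it only if the loss and midpoint shift are small.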